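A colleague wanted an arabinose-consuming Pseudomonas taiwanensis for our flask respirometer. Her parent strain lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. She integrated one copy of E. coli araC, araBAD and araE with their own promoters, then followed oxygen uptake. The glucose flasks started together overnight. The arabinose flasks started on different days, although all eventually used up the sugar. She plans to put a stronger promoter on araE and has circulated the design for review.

I would first build the strain without araE. In this background, araE impairs growth on arabinose even as one copy under its native promoter, while araCBAD alone supports good growth. Too much transporter upon induction is the likely cause, though that is unmeasured. A stronger promoter could therefore make matters worse. The glucose flasks offer no reassurance, because the cassette is largely uninduced there.

The scattered starts suggest that each flask was waiting for a mutant to take over, so its oxygen trace may not describe the strain she built. I suggest this order of work.

1. Confirm the gcd deletion and the xylose module, since the advice depends on that background.
2. Integrate only araC and araBAD with their native divergent promoter region. Leave out araE and its promoter, and keep the existing strain for comparison.
3. Follow independent clones of both on each sugar for up to a week. Sample optical density too, and record lag separately from growth rate, the slope of ln(OD) against time.
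4. Streak out the late flasks and retest single colonies on arabinose. A prompt start now points to an inherited change, which a single batch can select.
5. Sequence isolates from separate flasks, beginning with the cassette. Repeated stops or frameshifts in one gene argue for removing it. For a missense change, delete the gene to learn whether its function is still needed.
6. Rebuild the change in the unevolved parent. Accept the explanation when both lag and rate match the isolates, and only then move the module into production strains.

Results differ between laboratories, so she should let her own comparison decide. Arabinose may enter through XylE or a native transporter, and uptake could still be limiting at low sugar concentrations. If the minimal cassette fails, she can try weak, graded transporter expression.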